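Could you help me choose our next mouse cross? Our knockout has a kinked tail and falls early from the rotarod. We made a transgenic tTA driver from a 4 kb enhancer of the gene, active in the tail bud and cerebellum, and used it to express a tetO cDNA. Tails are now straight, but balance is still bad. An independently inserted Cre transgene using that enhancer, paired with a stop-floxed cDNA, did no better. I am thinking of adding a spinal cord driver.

Hold off on the spinal cord. Your two strategies share the 4 kb fragment, which might impair balance by itself while allowing the tail to recover. This kind of interference rests on limited fly evidence, but you can check it with mice you already keep.

1. Breed each driver onto a background with normal gene function and no cDNA transgene, keeping the rescue's copy number. Run these mice on the rotarod beside nontransgenic littermates. Straight tails are no substitute for this test.

2. Include the rescued knockouts. If both driver-only groups fall early, suspect the fragment, and treat the failed rescues as uninformative about location.

3. Obtain a driver from an unrelated gene that covers your cerebellar candidates. Confirm the overlap and check that its carriers balance normally.

4. Use it with the same cDNA line, replacing the original driver. Adding it on top would carry any interference along.

Full recovery, backed by a knockdown that reproduces the defect, would support action in the new driver's cells. If the original drivers are harmless, consider other regions, dose, timing, isoform and strain background.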